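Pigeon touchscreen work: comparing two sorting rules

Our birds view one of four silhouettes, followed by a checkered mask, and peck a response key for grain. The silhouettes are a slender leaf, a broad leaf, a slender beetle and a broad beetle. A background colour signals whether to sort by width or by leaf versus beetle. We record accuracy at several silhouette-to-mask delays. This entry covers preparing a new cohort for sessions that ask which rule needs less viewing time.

The essential preparation is to make all four silhouettes equally detectable. Identical display settings and a good average score do not ensure this. If slender shapes vanish more often, grain rewards pecking "slender" after seeing nothing, which helps only the width rule.

1. Train a present/absent response, then test with the intended mask and half the trials blank. Interleave silhouettes and delays from chance to ceiling. Jitter the mask so that overlap provides no reliable cue.
2. Calculate d′ = z(hit rate) − z(false-alarm rate) per bird, silhouette and delay, using shared blanks, and bootstrap confidence intervals. Pooling would conceal the differences you need.
3. Examine intermediate delays, because the extremes compress differences. Note whether the faintest silhouettes share a key under either rule.
4. Alter individual contrasts, change the mask or replace silhouettes, then retest until detection is similar. The remaining advantage is (c − 0.5)(b − a)/2, where a and b are the probabilities of seeing two equally frequent categories and c is how often the first is chosen on unseen trials. It should be small beside your expected effect.
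5. Select common delays that avoid floor and ceiling under both rules. Fix each silhouette's settings across rules so that the match carries over.
6. Retain a detection block and tabulate errors by silhouette. The support for this procedure is slim and comes from human vision, so verify it in each bird.
7. Fit each bird with s = 1 − exp(−(delay/α)^β) and accuracy = s + (1 − s)g, where g is the rule's probability of guessing that silhouette's correct key. Use a common β and give blanks their own curve. Compare one α per silhouette against one per rule by AICc. If silhouettes win, the gap need not reflect different processing.

Matching does not equate the features each rule requires. U-shaped masking needs another curve.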